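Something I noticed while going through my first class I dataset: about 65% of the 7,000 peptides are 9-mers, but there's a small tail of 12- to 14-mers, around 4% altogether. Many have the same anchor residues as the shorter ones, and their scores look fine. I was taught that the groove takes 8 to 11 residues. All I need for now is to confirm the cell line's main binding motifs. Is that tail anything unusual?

No, that's a normal class I length distribution. About 65% 9-mers with a few percent of 12- to 14-mers is what a good dataset often looks like.

The 8 to 11 rule describes the usual lengths rather than a strict limit. Longer peptides can keep their anchors, typically position 2 and the C-terminus, in the usual pockets while the middle bulges out of the groove. Occasionally one end extends beyond it instead. Seeing the same anchors in your longer peptides is good evidence that many are real ligands, and some alleles accommodate them more readily than others.

To confirm the main motifs, take the unique 9-mers, of which you have around 4,500, and cluster them with GibbsCluster or MixMHCp, trying one to six groups. Compare the logos with the known motifs for the line's HLA type, for example in the MHC Motif Atlas. Don't be surprised to get fewer than six, since alleles can be homozygous or share similar motifs, and HLA-C often contributes few peptides.

You can leave the longer peptides in your results table, and they need no further checking for this purpose.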